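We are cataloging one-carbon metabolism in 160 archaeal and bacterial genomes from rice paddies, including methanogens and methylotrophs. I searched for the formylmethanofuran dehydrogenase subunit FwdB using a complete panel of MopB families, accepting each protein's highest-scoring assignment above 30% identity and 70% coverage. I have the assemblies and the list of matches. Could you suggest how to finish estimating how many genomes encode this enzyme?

Tallying the highest-scoring assignments risks counting FhcB, a cofactor-less scaffold that can pass as FwdB even when both are on your panel. Scores barely reflect its missing metal ligand. Translate the full genes, preserving selenocysteine, and align every hit, strong or weak, with characterized FwdB and FhcB. Locate the ligand column from a solved FwdB structure. Retain cysteine or selenocysteine, drop well-aligned sequences with neither, and flag uncertain ones. Report genomes with retained hits out of 160, both with and without the uncertain cases, and say what fraction of hits you dropped.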